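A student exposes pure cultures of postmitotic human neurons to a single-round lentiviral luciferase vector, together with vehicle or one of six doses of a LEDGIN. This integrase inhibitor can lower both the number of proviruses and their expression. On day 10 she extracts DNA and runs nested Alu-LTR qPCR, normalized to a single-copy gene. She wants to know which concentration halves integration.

**1. How do these counts arise?**

Each count reflects the proviruses that originally integrated and any later change in the share of cells carrying them. Alu-LTR qPCR detects vector joined to human DNA, and the reference gene converts that signal to copies per cell.

**2. When would a day 10 count misrepresent integration, and does it here?**

In dividing primary T cells, cells expressing the vector appear to be outgrown while silent proviruses persist. Vehicle cultures lose copies, so a drug that also silences proviruses looks weaker than it is. Those experiments need a harvest around day 3 and a repeat around day 7. These neurons are postmitotic, however, so no group can outgrow another, and the day 10 harvest is suitable.

**3. How should she get her answer?**

She should divide copies per cell at each dose by the vehicle value, fit the ratios against log concentration, and read off the concentration giving 0.5. She should keep the Alu-LTR assay, because unintegrated DNA can linger in nondividing cells and would inflate a total DNA count.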